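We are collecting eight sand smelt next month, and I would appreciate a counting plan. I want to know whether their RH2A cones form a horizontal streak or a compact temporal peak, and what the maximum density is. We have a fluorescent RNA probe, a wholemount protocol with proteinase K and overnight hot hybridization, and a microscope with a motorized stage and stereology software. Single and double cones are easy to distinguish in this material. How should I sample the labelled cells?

Use the probe to identify the cells, and get your numbers from retinas that never enter the protocol. Hybridization can depress densities, apparently by removing photoreceptors, and uneven loss could break a streak into false peaks. Extra sampling and shrinkage corrections cannot bring those cells back.

1. Mark the orientation of both eyes. Fix one for a plain wholemount and hybridize its partner.

2. Compare fluorescence and brightfield throughout the hybridized retina. In intact patches, record which cone type carries RH2A and what fraction is positive.

3. Mount the plain retina with photoreceptors facing up. Run an optical fractionator at about 200 systematic random sites, recording single cones and double-cone pairs separately. Aim for a coefficient of error below 0.1, and add finer sampling around peaks.

4. Divide each count by frame area in mm². If RH2A occupies one member of virtually every pair, pair density is your answer. Counting both members would double it.

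5. If only some pairs express it, you can multiply pair density by the mean number of positive members per intact pair in the partner's matching region. This is untested, and assumes mirror-image eyes and truly negative unlabelled cells.

6. Apply a Gaussian kernel matched to your grid spacing. Judge streak versus compact peak, and read the maximum, from that map.

7. Check that any square mosaic gives about two pairs per single cone. Evidence for the loss is limited and no general correction exists, so calculate labelled over morphological density in each region. With expression throughout the cone type, values below one suggest loss or failed labelling, though shrinkage can hide either. Examine dips in brightfield.

If RH2A proves confined to a local subset of look-alike cones, map the label itself, confirm it in several fish and report the densities as probably low.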